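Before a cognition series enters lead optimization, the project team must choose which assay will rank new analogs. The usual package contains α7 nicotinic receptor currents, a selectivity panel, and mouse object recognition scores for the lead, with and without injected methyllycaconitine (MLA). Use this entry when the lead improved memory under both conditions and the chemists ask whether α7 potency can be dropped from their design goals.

Such scores come from a contest between lead and antagonist inside the brain, where MLA levels may be under a tenth of those in plasma. Occupying a fraction f of receptors raises the agonist requirement by 1/(1 − f). MLA may manage only a sixth, a 1.2-fold shift, whereas 98% would give 50-fold. Dropping α7 now could discard the activity that makes the series work.

1. Select a brain-penetrant blocker, because coverage matters most. Our default is NS-6740, which desensitizes α7 while barely opening it.
2. Show that it inhibits the lead's α7 currents, and test it at the lead's other targets. It inhibits 5-HT3A at micromolar levels, which could confuse attribution.
3. Dose about four separate mice per level with vehicle or blocker (3 and 10 mg/kg subcutaneously), matching behavioral timing. Include your MLA regimen, because its occupancy estimate is thinly supported and outcomes elsewhere are mixed.
4. Incubate forebrain homogenate with 0.5–1 nM tritiated A-585539 for five minutes at 4°C, then filter. Subtract nonspecific binding, defined with excess MLA. Calculate percent occupancy as 100 × (1 − treated specific binding/vehicle specific binding). Confirm stability across incubation times, since dissociation lowers the estimate.
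5. Give a nearly saturating dose 10 minutes before the lead and 40 minutes before training, then test at 24 hours. Keep the lead's dose low but reliable, so it cannot overcome blockade.
6. Include the blocker alone to exclude changes in memory or exploration, and with a known α7 agonist to show that the schedule works.
7. Retain α7 potency as a goal if the benefit is blocked. Demote it only if the benefit outlasts verified blockade, preferably with knockout confirmation, because NS-6740 may spare non-channel signaling.

Until then, tell the chemists: "MLA did not reduce the effect, but brain blockade was unverified, so α7 remains possible."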